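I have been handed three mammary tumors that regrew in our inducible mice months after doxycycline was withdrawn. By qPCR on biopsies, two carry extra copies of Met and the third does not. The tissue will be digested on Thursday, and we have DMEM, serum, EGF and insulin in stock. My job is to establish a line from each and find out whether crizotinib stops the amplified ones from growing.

Hepatocyte growth factor (HGF) has to go into Thursday's first plating, at 250 ng/mL. Extra Met receptors may still need their ligand, and I am taking these cells away from the stroma that could supply it. Serum, EGF and insulin may not fill that gap, so the cultures could stall or be overrun by non-amplified cells.

I'll keep those supplements, leave out doxycycline, and carry a small HGF-free dish of each tumor. Labs differ on this requirement and direct evidence is slim, so those dishes are my check. I'll also compare early-passage Met copy number with the biopsies.

Each line then gets three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib. I'll calculate doublings as log2(final count/starting count) and compare drug with vehicle at matching HGF. A dependent line should gain growth from HGF and lose that gain with drug, while a Met-independent line should look alike throughout. If a control sits still, I cannot call the line resistant, because there was no growth to block.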